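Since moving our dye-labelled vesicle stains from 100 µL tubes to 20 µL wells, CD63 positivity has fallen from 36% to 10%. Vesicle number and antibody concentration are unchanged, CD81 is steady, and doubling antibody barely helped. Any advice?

My first suspect is the smaller staining volume. Your vesicles are now five times more concentrated, with a fifth as much antibody each. CD63 can be badly undercounted under these conditions while CD81 holds steady, and doubling antibody often fails to rescue it, so that doesn't show saturation. Whether crowding or antibody per vesicle matters more is unsettled. Go back to 100 µL for CD63, or save antibody by using a fifth as many vesicles in 20 µL, which preserves your original ratios, once you've confirmed that the two agree. CD81 can stay as it is.

The next candidate is the dye, if you label in the same small volume. Keeping its concentration fixed leaves less per vesicle, so small CD63-rich vesicles may drop below your trigger. Keeping its amount fixed makes it five times more concentrated, which can add aggregates, spillover or quenching. A dim CD63 signal would suffer before a bright CD81 signal. Compare dye intensity and total event counts in your existing files, and if they have shifted, label in bulk under the old conditions before dividing into wells.

The plate itself may also contribute, since 20 µL mixes poorly, evaporates and loses more material to the walls. Use sealed, low-binding polypropylene wells, mix by pipette and spin briefly.

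To separate these, take one batch of dye-labelled vesicles and run the original 100 µL tube, 100 µL in a well, 20 µL in a well, 20 µL with a fifth as many vesicles, and 20 µL with the full original amount of antibody. Give each a matching isotype and antibody-only blank, since extra antibody raises background. Rescue by fewer vesicles confirms the cheaper format works, and rescue by the full amount means antibody was limiting, while a drop in both well volumes implicates the plate. If everything recovers, it was the dye step. If even the tube reads low, check the CD63 vial and the prep.

Bring all samples to the same final volume before acquiring, and confirm that a further twofold dilution halves the event rate without changing fluorescence. Judge the staining by percentage positive, since intensity can stay flat while the percentage changes. Even 100 µL may not label CD63 completely, so settle on the cheapest condition where more antibody, more volume and fewer vesicles all fail to raise it.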